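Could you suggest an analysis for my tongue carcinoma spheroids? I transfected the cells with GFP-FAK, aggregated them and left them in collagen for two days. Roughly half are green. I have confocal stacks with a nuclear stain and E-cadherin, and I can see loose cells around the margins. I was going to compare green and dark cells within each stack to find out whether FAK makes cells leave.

First grow separate GFP-only spheroids, matched for size and transfection efficiency. Your dark cells touch expressing cells and may do most of the leaving, so using them as the baseline could make FAK look protective when it promotes escape.

For each transfection, calculate detached cells divided by counted cells, then subtract the corresponding GFP-only fraction. Do this for all cells first, then green against green and dark against dark.

Evidence that FAK affects neighbors is mostly qualitative, and dark cells may have lost the plasmid. Check by adding labeled, never-transfected cells to both conditions and scoring them.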